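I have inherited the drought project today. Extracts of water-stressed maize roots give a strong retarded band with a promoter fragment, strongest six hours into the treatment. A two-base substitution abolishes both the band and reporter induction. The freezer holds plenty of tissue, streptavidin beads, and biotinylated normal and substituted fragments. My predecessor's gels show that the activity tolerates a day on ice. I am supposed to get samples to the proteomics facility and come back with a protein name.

A quick answer could throw out the very protein I want. If I ran the two bead types side by side and deleted everything in the mutant eluate, a little factor clinging to mutant DNA would disqualify it. What remained could be a long list of incidental DNA binders. I need to strip those from both samples, and take the factor out of the control before collecting it. Binding twice in opposite orders does both.

I will start with six-hour roots and prefractionate, since abundant nonspecific binders can block capture. Then I will match the gel-shift salt and titrate poly(dI-dC) around 15 µg/mL, using less for a cleaner fraction. I need four portions of beads, two of each sequence, all carrying equal DNA.

Half the material goes on mutant beads and half on wild-type, for about an hour in the cold. **I keep the liquid from both.** On a gel, the mutant-bead supernatant should still shift the probe and the other should barely do so. If depletion is weak, I will add beads or repeat this round for both halves. If mutant beads take much of the activity, this plan is unsuitable.

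Now comes the swap that matters. **The mutant-bead supernatant goes on fresh wild-type beads, and the wild-type-bead supernatant goes on fresh mutant beads.** After another hour, I will wash both alike and elute with rising KCl, reaching 1 M if necessary. Only the wild-type eluate should be active. Its peak fraction and the corresponding control go to the facility.

I still expect many names, so I will order the enriched ones by spectral counts and distinct peptides. I will translate the best in vitro and try mixtures too, since a subunit may neither bind alone nor have a recognizable binding domain. I want the native mobility, the same competition pattern, and an antibody supershift of the root complex. The design has little track record, so those gels must decide whether it worked.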